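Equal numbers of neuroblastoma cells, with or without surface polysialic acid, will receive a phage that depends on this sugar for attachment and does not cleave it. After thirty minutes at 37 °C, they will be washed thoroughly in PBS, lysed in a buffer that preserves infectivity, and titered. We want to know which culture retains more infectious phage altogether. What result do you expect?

**Model answer.** Lysis might be suspected of killing phage, but this buffer preserves it.

Extracting whole cells combines adhering material with their contents, which exaggerates any claim about entry. An internalization assay with this phage would therefore need displacement by soluble polysialic acid and subtraction of an unlysed titer, since acid and proteases can leave infectious particles outside.

However, the error requires a claim about location, and the quantity wanted is phage retained altogether. Surface particles will certainly contribute, and they belong in that total. Expect more plaques from the cells bearing polysialic acid, with the others near nonspecific background. Wash in PBS, lyse, and compare the titers directly.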